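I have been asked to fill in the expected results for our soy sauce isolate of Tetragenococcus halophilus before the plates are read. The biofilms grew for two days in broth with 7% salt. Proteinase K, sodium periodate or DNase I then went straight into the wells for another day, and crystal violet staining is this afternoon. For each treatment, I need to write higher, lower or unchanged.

Writing "lower" three times would assume that cutting a polymer always removes cells. Protease and periodate can increase staining, possibly by leaving a loosened, attached layer that holds more dye. Extracellular DNA could be the scaffold even after two days, and salty spent broth does not rule out DNase activity. I'll put higher or unchanged for protease and periodate, and lower for DNase. The evidence is thin and strains differ, so I'll compare each with its own buffer control and check any increase against attached cell counts.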